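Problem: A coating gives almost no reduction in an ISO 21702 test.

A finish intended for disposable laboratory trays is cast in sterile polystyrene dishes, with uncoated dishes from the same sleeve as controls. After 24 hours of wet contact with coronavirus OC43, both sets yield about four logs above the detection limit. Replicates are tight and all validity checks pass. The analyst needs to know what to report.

Diagnosis: A small reduction can mislead when the underlying material, such as steel filter, removes much of the virus itself. Such cases need an inert plastic control held for the same time, and possibly a brief drying test. Here the uncoated specimen already is that plastic control, and ample virus survives on it. More dishes would only duplicate it.

Action: Subtract the coated mean log titre from the uncoated mean as usual. Report the difference and its uncertainty, stating that the finish shows little or no activity against this virus under this exposure.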